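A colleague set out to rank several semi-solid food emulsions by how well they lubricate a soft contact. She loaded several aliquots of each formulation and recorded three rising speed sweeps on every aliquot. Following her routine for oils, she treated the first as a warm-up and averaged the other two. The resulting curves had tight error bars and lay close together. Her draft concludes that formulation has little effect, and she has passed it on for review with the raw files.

The main revision is to rebuild the representative curves from the sweeps that were left out. Sliding can apparently coalesce fat droplets into a film that stays on the surfaces, making the low-speed friction peak lower and narrower. Some formulations change much more than others, so the draft may understate both friction and the gaps between products. Tight error bars offer no protection, because a broken emulsion can give very repeatable readings.

Confirm that every replicate was a fresh aliquot, handled and rested identically, with no sliding before recording began. Repeat any that were not. Then average friction at each speed separately for each sweep number, giving standard deviations across aliquots, or across independent batches if available. Present the mean first sweep as the Stribeck curve, with the other two means alongside.

Before smoothing or trimming, examine each first sweep for a local dip. Look around 0.3–0.5 mm/s, although the position may vary with equipment. Past a dip, even that sweep may reflect altered material.

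There is no standard correction, so calculate (μ₁ − μ₃)/μ₁ for each aliquot, using peak friction in sweeps one and three. A small value, together with constant peak width and no dip, suggests shear stability.

Compare formulations on first-sweep friction at the boundary peak and at speeds chosen beforehand. Include the proposed eating range of 2–200 mm/s, where a large low-speed gap may become too small to perceive. Also check whether the ranking holds across sweeps.

To distinguish surface running-in, repeat the sequence with a stable Newtonian oil on new pins. Similar drift calls for conditioning and cleaning the pins before samples go in. The original averaging is defensible if only the surfaces change, or if the sheared film is the intended subject.

Finally, word the conclusion cautiously. Coalescence is inferred mainly from model spread curves, so test it with microscopy before and after sliding. First sweeps have not been shown to predict mouthfeel better.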